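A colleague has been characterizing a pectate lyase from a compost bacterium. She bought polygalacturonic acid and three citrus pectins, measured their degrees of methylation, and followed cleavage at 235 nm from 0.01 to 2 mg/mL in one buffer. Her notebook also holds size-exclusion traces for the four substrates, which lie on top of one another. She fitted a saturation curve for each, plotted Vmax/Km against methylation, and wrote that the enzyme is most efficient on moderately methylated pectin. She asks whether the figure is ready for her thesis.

Keep the figure and its conclusion as they stand.

A plot like this goes wrong when the purchased pectins differ in chain length as well as methylation. Many lyases run faster on shorter chains, so one fragmented product can create a peak that is then credited to its methyl groups. That calls for substrates of similar size, or for a panel of about fifteen pectins with molecular weight included in the regression.

Here the four size-exclusion traces coincide. Chain length is effectively constant across the set, so it cannot explain the differences between substrates, and adjusting for it would add nothing. She also measured methylation herself, so the horizontal axis does not depend on supplier labels.

Her choice of Vmax/Km is sound too. Methylation often moves Km much more than Vmax, which makes a ranking at any single concentration hard to generalize, but she has the full curves. She can list Km and Vmax beside the figure as usual and report that catalytic efficiency is highest at moderate methylation.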